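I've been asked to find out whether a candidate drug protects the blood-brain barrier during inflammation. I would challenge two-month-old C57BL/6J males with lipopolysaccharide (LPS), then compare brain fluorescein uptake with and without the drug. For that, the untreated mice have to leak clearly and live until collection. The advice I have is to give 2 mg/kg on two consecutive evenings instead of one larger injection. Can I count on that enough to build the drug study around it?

I can expect leak, but results differ between labs, so I'll pilot it before committing any drug. In mice like mine, that schedule lets fluorescein into the cortex, hippocampus and cerebellum. Deaths seem rare, though the evidence there is limited. One evening injection may leave me nothing to work with, since 3 mg/kg can give too little leak for a drug to reduce and 5 mg/kg can kill.

I'll inject 2 mg/kg intraperitoneally an hour after lights-off on two successive days. Other mice will get 4 mg/kg once at that hour, and each schedule will have its own PBS controls, all under our approved humane endpoints. Twenty-four hours after the last dose, I'll give fluorescein, wait 45 minutes, then collect serum and perfuse under anesthesia. I need survival figures and fluorescein per gram of brain divided by fluorescein per microliter of serum.

If neither schedule works, I'll check lighting, LPS potency and the assay before touching the dose. If one injection gives clear, survivable leak, I'll use it. If only the pair does, the drug study gets two evenings.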